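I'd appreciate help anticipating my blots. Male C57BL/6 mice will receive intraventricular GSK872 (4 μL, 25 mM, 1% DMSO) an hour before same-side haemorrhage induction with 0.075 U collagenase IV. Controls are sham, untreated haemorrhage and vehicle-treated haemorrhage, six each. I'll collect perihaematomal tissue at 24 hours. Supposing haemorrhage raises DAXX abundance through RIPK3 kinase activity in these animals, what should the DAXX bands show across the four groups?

GSK872 inhibits RIPK3 kinase activity. If that activity is what raises DAXX after haemorrhage, giving the inhibitor beforehand should blunt the rise in perihaematomal tissue. It need not remove basal DAXX, and a single dose is unlikely to block the kinase completely throughout the tissue for 24 hours, so a partial reduction is the most likely outcome.

One might wonder whether intraventricular DMSO could injure the brain enough to shift the bands. Four microlitres of 1% contains only 0.04 μL of DMSO. Mixed into roughly 35 to 40 μL of cerebrospinal fluid, that is about 0.1%, and the fluid turns over within a few hours. This is a negligible insult beside a collagenase haemorrhage. Your vehicle group also receives the same solvent and injection, so neither could explain a difference between vehicle and inhibitor, which is the comparison that tests your hypothesis.

After normalising to your loading control, you should see a relatively faint basal DAXX band in sham mice, stronger bands of similar intensity in the untreated and vehicle-treated haemorrhage groups, and a weaker band with GSK872. Individual lanes will vary with haematoma size, so judge the pattern by densitometry across all six mice per group. The expected order is **untreated haemorrhage ≈ vehicle-treated haemorrhage > GSK872-treated haemorrhage ≥ sham**.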